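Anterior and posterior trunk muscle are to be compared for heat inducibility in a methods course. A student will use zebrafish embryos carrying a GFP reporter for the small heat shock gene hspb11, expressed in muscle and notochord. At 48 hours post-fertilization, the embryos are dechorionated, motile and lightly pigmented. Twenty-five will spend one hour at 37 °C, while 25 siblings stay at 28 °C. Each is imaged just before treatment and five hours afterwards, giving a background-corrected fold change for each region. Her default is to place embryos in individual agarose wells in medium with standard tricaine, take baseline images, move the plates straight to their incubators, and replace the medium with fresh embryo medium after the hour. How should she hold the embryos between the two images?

I need the fold change in each region to reflect heat, so what else do these embryos experience? The agarose wells preserve identity for paired images, and open wells allow gas exchange and movement. They slow warming somewhat, but an embryo is too small to sustain a meaningful temperature difference along its trunk. Pigment will increase a little, and GFP may change with development, but the 28 °C siblings track both.

Tricaine is there to keep them still for imaging, yet moving the plates straight to the incubators leaves it on for the whole treatment hour. It blocks sodium channels and so silences the neural drive to muscle. These embryos are motile, which means it removes contractions, calcium transients and mechanical load from the very tissue being measured. A small heat shock gene in muscle may well depend on that activity as well as on temperature, so paralysis could alter both basal hspb11 expression and its induction. Tricaine can also depress the heart just as heat raises oxygen demand.

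Do the siblings correct for this? They show what happens under tricaine at 28 °C, but cannot reveal an interaction with heat. Nor can I assume it cancels between regions, since anterior and posterior muscle differ in maturity and loading. Washing after the hour comes too late, because the GFP seen five hours later largely reflects transcription triggered during the heating. The size of any distortion is unknown, but it could create or hide a regional difference.

Nothing requires immobility between images, and the same somites can be found again after repositioning.

She should therefore anaesthetize briefly for the baseline image, wash out the tricaine, and confirm that movement has returned before incubation. Both groups should stay in individual wells in tricaine-free embryo medium throughout the treatment hour and the five-hour wait, and be anaesthetized again only for the final image.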